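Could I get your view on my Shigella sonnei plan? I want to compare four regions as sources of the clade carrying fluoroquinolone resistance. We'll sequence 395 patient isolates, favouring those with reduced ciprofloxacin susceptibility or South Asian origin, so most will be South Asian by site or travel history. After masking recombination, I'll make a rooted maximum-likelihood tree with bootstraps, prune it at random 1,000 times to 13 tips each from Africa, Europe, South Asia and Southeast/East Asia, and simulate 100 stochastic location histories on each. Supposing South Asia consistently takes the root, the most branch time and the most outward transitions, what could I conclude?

The first concern is that a collection dominated by South Asian isolates could make South Asia look ancestral through numbers alone. Stochastic mapping does tend to favour common tip states, so this would matter on the full tree. However, every analysed tree contains 13 tips from each region, which removes that numerical advantage. The larger pool makes the South Asian tips vary more between draws, but does not give them more weight within a draw. To take the root consistently, they must occupy informative positions, typically spanning the deep branches with other regions' isolates nested among them.

A subtler concern is which isolates were available to draw. Pruning cannot restore a lineage that was never collected, and selecting on either susceptibility or origin could miss susceptible relatives outside South Asia. To reverse the answer, though, another region would need to hold substantial early diversity that the collection largely missed. Reduced ciprofloxacin susceptibility generally appears with the first gyrA mutation, so the selection should capture both resistant isolates and their immediate precursors wherever they were sampled. This chiefly limits claims about the older susceptible ancestry and about unsampled places.

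Agreement among root state, branch time and outward transitions would therefore be meaningful, although these are related summaries of the same histories. Likewise, the 100,000 maps describe sensitivity to subsampling and mapping on one tree, so the bootstrap support for its deep branches should accompany them.

The supposed result would support South Asia as the most likely origin and main reservoir of the fluoroquinolone-resistant clade among the four regions compared, with repeated spread to the others. South Asian over-representation alone would not explain it. The conclusion is regional, so it would not identify a source country, and the transition counts would describe relative movement in the balanced trees without estimating actual numbers of introductions.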